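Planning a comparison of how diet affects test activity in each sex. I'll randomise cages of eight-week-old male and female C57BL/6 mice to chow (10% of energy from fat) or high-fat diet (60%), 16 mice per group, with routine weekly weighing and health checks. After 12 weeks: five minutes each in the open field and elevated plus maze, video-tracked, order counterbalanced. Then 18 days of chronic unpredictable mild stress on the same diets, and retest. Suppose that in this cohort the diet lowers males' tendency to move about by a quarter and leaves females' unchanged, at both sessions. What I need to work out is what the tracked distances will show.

Let's walk from the food hopper to the tracking file and see what could separate recorded distance from real movement. The diet adds weight, probably proportionally more in males. That could be one reason they move less, but we have already supposed the change in movement, and the camera records it whatever its cause. Unequal weight gain would matter for explaining the sex difference, without erasing or inventing the distances.

The diet also makes coats greasy and bodies wider, and stressors such as damp bedding can roughen fur. Could that upset tracking? A dark mouse on a pale, matt surface remains an easy target, and its centre travels much the same path whatever its width. If jitter added roughly a tenth of the chow distance to both groups, a 25% reduction would read as about 23%. Hiding the effect would require false movement worth a quarter of the chow distance in the high-fat males alone, which is implausible with ordinary tracking.

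Next come the surfaces and handling. Grease, urine and cleaner can leave odours, but routine cleaning and drying should keep their influence small. Weekly weighing is shared by all groups, and test order is counterbalanced. Familiarity with the apparatus and the intervening stress can both shift activity at retest, especially in the plus maze. We cannot separate those two influences here, but each session has its own chow comparison.

So we should expect high-fat males to cover about three quarters of the distance of chow males, and high-fat females about the same distance as chow females, both before and after stress. The open field should show this most clearly, with the plus maze noisier because distance there also reflects arm avoidance. Absolute distances may well fall at retest, while the male-specific diet effect remains.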